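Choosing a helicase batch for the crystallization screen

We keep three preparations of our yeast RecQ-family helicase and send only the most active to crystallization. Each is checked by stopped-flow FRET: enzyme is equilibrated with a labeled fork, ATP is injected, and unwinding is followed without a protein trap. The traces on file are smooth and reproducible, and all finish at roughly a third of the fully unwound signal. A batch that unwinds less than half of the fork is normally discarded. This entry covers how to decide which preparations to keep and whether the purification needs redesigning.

Do not discard anything until you have compared both mixing orders. Equilibrating a helicase with DNA and starting with ATP can understate its activity about twofold, even when the traces look excellent, so a sound batch could fail our cutoff.

1. Run each batch both ways. Incubate enzyme with fork and start with ATP, then incubate enzyme with ATP and magnesium and start with fork. Try five minutes at 37 °C, with final concentrations of 100 nM enzyme, 2 nM fork, 2 mM ATP and 10 mM magnesium. Match times and concentrations so that only the order differs. This is the comparison that matters most.

2. Vary incubation time and ATP, since more ATP can lower activity. Estimate the ATP spent before mixing as basal kcat × enzyme concentration × time, using syringe concentrations.

3. Fit the unwound fraction to F(t) = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)], omitting an unnecessary second term. Compare A1 + A2 and the rates, because both can change.

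4. Assay size-exclusion fractions separately. ATP can break up oligomers, but monomers can benefit too, so a monomeric batch still needs step 1.

5. Vary both fork tails, then use one fork for every batch. A short 3′ tail or missing 5′ tail can depress the yield.

6. In a separate run, add ATP with excess single-stranded DNA to preformed complexes. A collapse in amplitude indicates that most unwinding needs repeated binding. ATP-first runs cannot replace this test.

7. Confirm that any gain vanishes with an ATPase-dead mutant, which ties it to hydrolysis.

8. Rank batches under the better order, recording order, substrate and turnover regime. If the orders agree, investigate reannealing, inactivation and ATP depletion before changing the purification.

The evidence for this effect comes from one enzyme and its cause is unsettled, so let step 1 decide whether it applies to ours.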